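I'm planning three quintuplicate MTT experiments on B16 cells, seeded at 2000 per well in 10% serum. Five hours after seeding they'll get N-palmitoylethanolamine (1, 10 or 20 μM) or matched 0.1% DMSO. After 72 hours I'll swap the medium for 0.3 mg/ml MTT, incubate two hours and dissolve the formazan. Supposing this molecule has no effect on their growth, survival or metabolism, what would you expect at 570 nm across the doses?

Five hours after seeding, your B16 cells will have largely attached and begun spreading. They then meet the same 0.1% DMSO in every well and, doubling roughly every 16–20 hours, reach something like 25,000–45,000 cells by the end. Assuming a 96-well plate, they may be nearing confluence and acidifying their medium. Crowding could compress a small growth difference, but under your supposition there is none to hide, and every well reaches the same state. They should still reduce MTT readily during the two hours in fresh medium.

Over those three days, the cells will also take up palmitoylethanolamine and hydrolyse some of it, so could they be harmed by the released palmitic acid? Even complete conversion supplies only 20 μM, gradually, into medium containing roughly 30–40 μM albumin with several fatty acid binding sites per molecule. Palmitate toxicity generally takes around 100 μM or more and a much higher loading of albumin. Your cells should simply use this small amount alongside the serum lipids. The compound itself neither absorbs at 570 nm nor reduces MTT, and the medium swap removes most of what remains.

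I would expect a clear purple signal and essentially the same blank-corrected absorbance at 1, 10 and 20 μM as with DMSO alone. Each dose should sit at about 100% of vehicle, with ordinary scatter and no dose trend.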